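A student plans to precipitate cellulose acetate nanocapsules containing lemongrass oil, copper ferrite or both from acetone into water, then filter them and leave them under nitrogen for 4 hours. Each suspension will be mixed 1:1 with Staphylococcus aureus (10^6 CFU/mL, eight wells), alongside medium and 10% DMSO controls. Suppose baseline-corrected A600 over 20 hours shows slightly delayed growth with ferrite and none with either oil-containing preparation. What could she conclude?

Four hours under nitrogen may leave some acetone, and neither medium nor DMSO controls for that or for the cellulose acetate. However, the ferrite-only capsules contain the same polymer and undergo the same processing, and the bacteria still grow in them. Carrier and residual solvent are therefore unlikely to explain the complete absence of growth with the oil. They could explain a slight delay, so she would need empty capsules before crediting that small effect to ferrite.

Baseline correction removes the particles' starting turbidity, and a flat trace for 20 hours, with normal growth in the medium control, indicates inhibition. It cannot distinguish dead cells from arrested ones. Because the oil capsules already suppress growth fully, any added benefit from ferrite would be invisible at this concentration.

She could conclude that both lemongrass oil preparations prevent detectable S. aureus growth for 20 hours at the tested dose, with the oil as the main active component, while the ferrite-only preparation is at most weakly inhibitory.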